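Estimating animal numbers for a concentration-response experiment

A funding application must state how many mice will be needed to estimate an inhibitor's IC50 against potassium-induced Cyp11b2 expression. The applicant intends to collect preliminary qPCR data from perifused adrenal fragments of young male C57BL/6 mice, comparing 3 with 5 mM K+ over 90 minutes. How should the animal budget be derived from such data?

Under these conditions, Cyp11b2 mRNA roughly doubles in fragments from females and does not detectably rise in fragments from males. An IC50 describes the halving of a response, so a budget built on male variability and an assumed induction would fund an experiment with no measurable curve.

Collect the preliminary data in females, without inhibitor. Stimulate one adrenal from each mouse and maintain the other at 3 mM K+. Subtract the control gland's reference-normalized Ct from the stimulated gland's to obtain ΔΔCt, and express induction as 2^(−ΔΔCt). If there is none, correct the preparation before calculating numbers.

Next, use the between-animal standard deviation of ΔΔCt to size the groups. The full response spans only about one cycle, and partial inhibition spans less, so base the calculation on the smallest difference the curve must resolve. Allow groups for every concentration, for vehicle, and for 10 nM tacrolimus, which abolishes induction. Keep any male data out of this estimate. The application should request females, in numbers derived from their confirmed response.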